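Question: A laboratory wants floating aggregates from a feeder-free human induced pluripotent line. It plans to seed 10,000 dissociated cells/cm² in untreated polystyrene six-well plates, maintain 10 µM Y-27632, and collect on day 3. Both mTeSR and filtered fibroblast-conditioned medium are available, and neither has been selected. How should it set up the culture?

Model answer: Contaminating feeders are no concern, because the line is feeder-free and the conditioned medium is filtered.

The plan relies on a surface staying nonadhesive whatever liquid covers it. Yet attachment is a joint property of surface, medium and cell, and a survival drug can change the cell's contribution. Choosing the medium by convenience could therefore leave much of the intended harvest on the plastic.

Sparse human ES cells in conditioned medium with continuous 10 µM Y-27632 attach to untreated polystyrene and self-renew mostly singly, their myosin II-dependent junctions weakened. In mTeSR they fail to attach, probably because attachment factors are missing. For induced pluripotent cells this is only a suspicion, so pilot both media and count viable floating and attached cells on day 3. Failure to attach does not guarantee aggregation, so count aggregates too. Alongside, test the ES embryoid body recipe: unconditioned medium, no inhibitor and about ten million cells per untreated 10 cm dish. Adopt whichever gives viable floating aggregates.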